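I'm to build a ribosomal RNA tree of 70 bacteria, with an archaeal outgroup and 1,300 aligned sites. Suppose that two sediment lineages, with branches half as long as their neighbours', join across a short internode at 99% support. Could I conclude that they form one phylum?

These two are unusual in a quantity that might leak into the score, and such leaks make the unusual look meaningful. Merged habitat maps do this: their scores also reflect agreement among sources, so poor mapping can masquerade as habitat avoidance.

My extra quantity is rate. In protein trees, slow sequences can probably be grouped by ancestral similarity when faster relatives attract each other. For RNA I only suspect it, but my phylum could be a remainder.

I'd first rank divergence without that tree, counting unique changes at nearly invariant sites and recording where parsimony attaches 100 random nucleotide sequences, added separately. I'd strip out the strongest attractors and repeat several times. If my lineages remain the slowest, I could conclude only that kinship and artifact both fit, and would need other genes.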